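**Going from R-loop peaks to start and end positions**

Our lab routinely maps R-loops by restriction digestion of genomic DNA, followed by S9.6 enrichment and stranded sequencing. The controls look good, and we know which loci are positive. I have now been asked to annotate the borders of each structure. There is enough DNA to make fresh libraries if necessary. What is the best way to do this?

**Accepted answer**

Your reads come from whole fragments that the antibody retrieves because they contain a hybrid somewhere inside. The borders you see thus mainly reflect where you cut the DNA.

To make those cuts coincide with R-loop junctions, use mung bean nuclease, which also degrades the displaced strand but mostly leaves hybrids alone. S1 sounds equivalent, but it is prone to shifted borders and less faithful stranded profiles. Simply shortening its incubation is not a dependable remedy, though other conditions may work.

Set up 100 µl with 5 U of mung bean nuclease and leave it at 37 °C overnight. Extract with phenol-chloroform, sonicate to about 250 bp, enrich with S9.6, and make a single-stranded DNA library. Annotate positions where read starts accumulate, treating them as averages over cells. The dose assumes TaKaRa enzyme and Arabidopsis DNA, so titrate if your supplier or load changes.

Verify that RNase H abolishes enrichment and that a parallel restriction library matches in loci and strands. Evidence for base-level precision is sparse, so test a synthetic junction of known position too.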